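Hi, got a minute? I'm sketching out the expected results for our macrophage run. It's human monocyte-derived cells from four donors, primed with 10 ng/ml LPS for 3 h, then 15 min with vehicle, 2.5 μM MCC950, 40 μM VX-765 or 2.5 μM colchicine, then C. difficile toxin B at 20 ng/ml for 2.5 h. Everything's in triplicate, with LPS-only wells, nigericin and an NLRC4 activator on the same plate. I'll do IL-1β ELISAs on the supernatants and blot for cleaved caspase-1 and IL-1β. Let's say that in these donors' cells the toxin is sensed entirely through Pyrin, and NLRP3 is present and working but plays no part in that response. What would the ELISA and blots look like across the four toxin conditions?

Starting from your premise, toxin B inactivates RhoA, which releases the inhibition of Pyrin and lets it assemble with ASC and activate caspase-1. LPS supplies the pro-IL-1β. Activation of wild-type Pyrin needs microtubules, so colchicine acts upstream of the inflammasome, while VX-765 acts on caspase-1 itself.

I did consider whether MCC950 could suppress the toxin response through another target and make NLRP3 look responsible. It would have to substantially inhibit toxin entry, Pyrin or the shared downstream machinery. At 2.5 μM it should block NLRP3 well while sparing Pyrin and NLRC4, so that is unlikely. Your controls help here, since MCC950 should suppress the nigericin response and leave the NLRC4 response intact.

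The other question is whether 15 minutes is enough pretreatment, given that colchicine binds tubulin slowly and VX-765 needs converting to its active form. Provided you leave the drugs in, they keep acting while the toxin is endocytosed, processed and modifying RhoA. At these doses I'd expect a small residual response at worst.

So toxin plus vehicle should give IL-1β well above LPS alone, with caspase-1 p20 and mature IL-1β p17 in the supernatant. Toxin plus MCC950 should look essentially the same by both ELISA and blot. VX-765 should bring the ELISA close to baseline, with p17 faint or absent and released p20 much reduced. Some processed caspase-1 may persist, particularly in lysates, because the drug inhibits activity without preventing inflammasome assembly. Colchicine should also bring IL-1β close to baseline and largely remove both cleaved bands, while sparing the NLRC4 response. Pro-IL-1β and pro-caspase-1 should remain in the lysates throughout. Absolute amounts will vary by donor, but the pattern should be high, high, low and low, in the order you listed.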